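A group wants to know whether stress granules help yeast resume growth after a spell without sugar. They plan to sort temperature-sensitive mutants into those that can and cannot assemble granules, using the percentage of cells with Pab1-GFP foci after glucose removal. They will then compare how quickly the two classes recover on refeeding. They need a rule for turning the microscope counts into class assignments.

The standard choice would be an hour at 37°C before starvation, but this can suppress granules by itself and put competent strains in the defective class. The recovery comparison would then rest on false labels.

Define induction, I, as the percentage of starved cells with foci minus that of fed cells. As a simple model, write I(shifted) = I(unshifted) × H × M, where H is the fraction of the response surviving heat and M is the fraction surviving loss of the protein. Wild type has M = 1, so its shifted-to-unshifted ratio estimates H. Dividing a mutant's ratio by H gives M. As H approaches zero, that quotient becomes mostly noise, so a matched control alone cannot rescue the experiment.

H must therefore stay near one. Use about 10 minutes in prewarmed 37°C medium, then starve for 10 minutes. Measure H yourself, because the supporting evidence is narrow. If it is low, heat less, since extended starvation allows disassembly. Classify strains with reproducibly low M as defective. Retest the others after an hour at 33°C, and confirm inactivation before calling them competent.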